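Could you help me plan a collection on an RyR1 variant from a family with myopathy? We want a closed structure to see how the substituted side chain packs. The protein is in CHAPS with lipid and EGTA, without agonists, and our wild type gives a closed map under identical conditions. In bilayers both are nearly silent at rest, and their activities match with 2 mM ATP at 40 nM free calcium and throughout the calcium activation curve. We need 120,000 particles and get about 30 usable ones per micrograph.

Plan for a closed majority. CHAPS with lipid can open a sensitized mutant that is silent in resting bilayers, but such a mutant reveals itself by opening much more than wild type under mild stimulation. Yours matches wild type with ATP at low calcium, so your closed control is a reasonable guide.

With nearly all usable particles closed, you need about 120,000/30 = 4,000 micrographs, plus your usual margin. Classify as normal, confirm the state at the gate, and compare side-chain packing with your existing wild-type map.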